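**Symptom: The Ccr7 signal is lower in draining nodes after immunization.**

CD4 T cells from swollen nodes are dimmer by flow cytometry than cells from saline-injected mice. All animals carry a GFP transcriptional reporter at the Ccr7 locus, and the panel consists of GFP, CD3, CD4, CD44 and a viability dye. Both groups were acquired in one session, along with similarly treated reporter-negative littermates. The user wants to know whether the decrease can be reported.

Dismissing this decrease as a staining artifact would throw away a usable result. That artifact arises when chemokine, chiefly CCL19, occupies surface CCR7 and obstructs antibody 4B12. It calls for staining matched aliquots with and without a short acid wash. Here the signal comes from GFP inside the cell, which bound chemokine cannot cover, so no stripping is needed.

**Action:** Check compensation and gate live, single CD4 T cells. Compare within matched CD44 subsets, since immunization changes their proportions. Subtract the median of the corresponding reporter-negative cells from each GFP median, then compare groups using one value per mouse and subset.

**Interpretation:** Report a persistent difference as reduced Ccr7 reporter expression. GFP turns over at its own rate and does not directly measure surface receptor.

**If you later add a CCR7 antibody:** Laboratories disagree about how much ligand interferes. Test your clone by loading control cells with CCL19 on ice and looking for a loss of signal.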